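A treatment tested only against its absence collects credit for everything that accompanies it. Plant stem pieces shaken with a division-blocking drug yield shoots with doubled chromosomes, but shaking in solvent alone can yield some too, possibly through stress. Only the excess over identically handled controls belongs to the drug.

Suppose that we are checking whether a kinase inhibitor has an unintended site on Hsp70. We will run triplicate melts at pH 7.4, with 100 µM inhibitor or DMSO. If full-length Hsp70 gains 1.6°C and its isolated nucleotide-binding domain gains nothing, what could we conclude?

This comparison also bundles a specific action with general exposure, so it can exaggerate the former. The logic matches, although the mechanisms differ.

- The doubled shoots correspond to the melting shift.
- Blocked division corresponds to occupying a pocket.
- Handling corresponds to weak association, probably with hydrophobic surfaces.

We might thus reject a useful inhibitor over a nonexistent site.

Conclude only that the interaction depends on the missing region, since detergent can behave identically. Unlike the plant control, ours needs a substitute molecule as well as solvent, so test 100 µM CHAPS on both constructs. Reported effects are mixed, running downward as well as upward, so establish their direction and size locally. Claim a site only after an independent titration shows saturation with plausible stoichiometry.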